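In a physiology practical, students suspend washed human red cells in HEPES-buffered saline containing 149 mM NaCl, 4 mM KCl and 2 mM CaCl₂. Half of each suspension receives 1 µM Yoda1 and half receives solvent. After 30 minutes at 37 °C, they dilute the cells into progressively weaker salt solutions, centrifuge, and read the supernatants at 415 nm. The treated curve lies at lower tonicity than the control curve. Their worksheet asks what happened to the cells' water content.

Fragility curves arise because red cells swell in dilute saline until they burst and release hemoglobin. Cells that start with less salt and water need a weaker solution to reach bursting volume.

**1. When would a 30-minute reading be premature, and is it here?**

It would be premature in RPMI/Albumax culture medium, where the same dose takes some 6 hours to dehydrate cells detectably, probably owing to low calcium. The class used saline with 2 mM calcium, in which half an hour is sufficient. Their single endpoint can be read in the ordinary way.

**2. How should the difference be quantified?**

Students should fit a four-parameter sigmoid to absorbance against tonicity for each sample and take the midpoint as C50. They then calculate ΔC50 = C50(Yoda1) − C50(solvent), using cells from the same suspension. The displacement they saw makes this negative.

**3. What belongs on the worksheet?**

The treated cells lost water. Opening PIEZO1 admitted calcium, which activated Gardos channels, and water followed as potassium loss exceeded sodium gain. No longer incubation is needed to support that answer.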